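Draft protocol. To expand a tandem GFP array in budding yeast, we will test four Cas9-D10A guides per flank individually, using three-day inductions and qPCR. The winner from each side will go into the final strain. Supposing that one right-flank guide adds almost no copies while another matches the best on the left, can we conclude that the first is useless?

Comments. This screen assumes that maximising each input maximises their combined output. Often the peak comes earlier, because heavy drive brings its own interference. When lysine hydrochloride quenches glutaraldehyde, a middling dose forms coloured product faster than a huge one, probably because it brings less salt.

Your two winners are the huge dose, and you could be discarding the better partner. Breaks at both ends may impede repair, though this is unproven. So the conclusion doesn't follow. On the limited evidence available, two strong nicks can be less than additive or fail, whereas a guide with negligible solo activity can roughly double a strong partner's gain. Revise as follows.

1. Measure solo rates in the finished construct.
2. Keep one strong guide.
3. Pair it separately with the nearly inactive guide and, if available, one with a third to half its own rate.
4. Compare these with the two winners and a no-guide control, in triplicate.
5. Select by absolute copies gained per generation.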